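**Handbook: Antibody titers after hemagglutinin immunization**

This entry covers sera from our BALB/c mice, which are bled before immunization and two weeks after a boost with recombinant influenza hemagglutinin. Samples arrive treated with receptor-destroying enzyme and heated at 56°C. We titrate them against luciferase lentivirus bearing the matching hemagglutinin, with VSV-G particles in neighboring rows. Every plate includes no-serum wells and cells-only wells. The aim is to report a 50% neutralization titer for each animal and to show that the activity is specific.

Use the VSV-G rows as the specificity control in the usual way. That choice becomes doubtful with ferret sera, which can inhibit VSV-G nonspecifically despite enzyme and heat treatment, and for which the RD114-derived envelope RdPro is the better starting point. These samples come from mice, whose sera are reported to inhibit neither envelope. VSV-G is also easier to produce, so there is no reason to replace it.

1. Run both viruses over the same dilutions, using the same cells and backbone. Include the most concentrated serum, since unwanted effects show most clearly there.
2. Put each animal's first bleed on the same plate as its boosted bleed. The pair shows whether the activity followed immunization.
3. Convert each virus's readings separately, using percent infectivity = 100 × (serum well − cells-only well) / (no-serum well − cells-only well). This puts stocks of different brightness on one scale.
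4. Confirm that VSV-G remains around 100% and shows no trend with dose. Judge this against the spread of the no-serum replicates, which measures ordinary assay noise. The first few serum pairs serve as the routine local check, which is worthwhile because the published evidence on species is limited.
5. Fit the hemagglutinin curve and report the reciprocal dilution giving 50% infectivity. A flat control and an inactive first bleed support calling the response specific.
6. Follow up exceptions individually. When both viruses lose signal, inspect the cells, because toxicity lowers any reporter. When a first bleed inhibits the target, check the serum treatment and the animal's history, because residual inhibitors or earlier exposure could explain it.
7. Record the species and treatment with the titers, since a change in either calls for checking the control again.

Once VSV-G has been seen to be flat with these sera, continue with the existing plate layout and report the titers.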